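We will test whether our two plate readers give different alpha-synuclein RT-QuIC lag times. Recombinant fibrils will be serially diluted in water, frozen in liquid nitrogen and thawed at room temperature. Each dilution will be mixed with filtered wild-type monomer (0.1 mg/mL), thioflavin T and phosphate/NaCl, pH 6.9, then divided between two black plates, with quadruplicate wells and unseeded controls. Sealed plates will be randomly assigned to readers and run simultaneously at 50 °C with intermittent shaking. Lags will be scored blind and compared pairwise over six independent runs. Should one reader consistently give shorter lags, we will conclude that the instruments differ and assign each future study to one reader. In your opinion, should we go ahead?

Following one seed dilution from tube to reader shows us where a false difference could enter. Freezing and dilution in water are comfortable treatments for very robust seeds, whereas alpha-synuclein fibrils can fragment, clump or partly dissociate with cold and low salt. Dilute seeds can also stick to plastic. That would matter if we wanted an absolute seeding titre. Here, though, each dilution is mixed with substrate and then divided, so both readers receive the same surviving material. Severe loss would show up as seeded wells resembling the unseeded controls, and would not favour either instrument.

Next we consider the reaction itself. Running at 50 °C encourages evaporation and may increase spontaneous aggregation. However, the plates are sealed, the monomer is filtered and fairly dilute, and the unseeded wells reveal background conversion. Alpha-synuclein monomer has no stable fold for that temperature to destroy. Nucleation will be erratic at the weakest dilutions, but that adds scatter without a consistent direction. Random assignment guards against plate or filling order tracking one reader, and simultaneous runs remove differences in reagent age.

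Finally, identical settings may produce different well temperatures, shaking forces or optical sensitivity. A shorter lag might therefore reflect faster aggregation or earlier detection. We would need to separate those to explain the mechanism, but either is a real instrument difference in the measured lag, which is all we intend to claim. Keeping each study on one reader is a sensible response in both cases.

None of these risks gives us a persuasive route to a false, consistent difference between the readers, so we should go ahead as planned. I am fairly confident that a repeated advantage across the six paired runs would reflect the instruments and justify assigning each future study to one of them.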